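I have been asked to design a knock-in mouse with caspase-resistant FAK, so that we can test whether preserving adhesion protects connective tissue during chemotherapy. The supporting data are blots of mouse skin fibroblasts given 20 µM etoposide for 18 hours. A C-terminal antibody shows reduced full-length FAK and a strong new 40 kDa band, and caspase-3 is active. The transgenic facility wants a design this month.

Blots like these arise either when FAK is cut or when cells make FRNK while losing FAK by another route. FRNK is a 40 kDa copy of FAK's C-terminal region with its own promoter, and etoposide can induce it in fibroblasts. Active caspase-3 fits both accounts. If ours is FRNK, my mouse could still make the band and still lose FAK.

So the order depends on one experiment. I will treat fibroblasts whose FAK is disrupted at an upstream exon, after confirming that the allele spares FRNK and yields no full-length protein. If the band appears there, it needs no parent.

Alongside that, I will test our wild-type cells with QVD-OPh, verifying the block, and measure FRNK's unique first exon by RT-PCR against FAK-only and shared regions.

If the band survives both tests and FRNK RNA rises, I will propose deleting the FRNK-specific noncoding region in cells and studying FAK loss separately. I will map sites for the knock-in only if the band requires both FAK and caspases.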